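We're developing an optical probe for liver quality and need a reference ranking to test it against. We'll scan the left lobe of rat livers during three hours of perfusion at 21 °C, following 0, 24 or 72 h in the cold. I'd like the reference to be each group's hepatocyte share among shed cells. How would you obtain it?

Your reference depends on when you look, as can any tally of intact pieces leaving damaged tissue. The heaviest damage may initially yield little, whether because pieces are destroyed or because they are retained.

Which happens in these livers is unresolved, but their first effluent gives a share roughly eightfold lower at 72 h than at 24 h. Against that inverted standard, an accurate probe would appear to fail.

Severely injured livers shed whole hepatocytes later, so build the reference from the full recirculation. After diverting 100 ml, recirculate about 400 ml for your three hours, keeping pressure limits alike. Collect the mixed perfusate before any rinse, then concentrate at 200 g and stain within an hour. Compare your probe with group means for ASGR1-positive, CD45-negative, SE1-negative cells as a percentage of whole nucleated cells.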